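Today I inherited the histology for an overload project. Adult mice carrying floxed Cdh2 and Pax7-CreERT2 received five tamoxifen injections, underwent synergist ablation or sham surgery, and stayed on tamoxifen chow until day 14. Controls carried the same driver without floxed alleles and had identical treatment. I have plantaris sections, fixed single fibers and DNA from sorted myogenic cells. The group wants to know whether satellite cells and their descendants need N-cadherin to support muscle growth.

Does the postoperative chow compromise anything? It would worry me in an HSA-CreERT2 experiment aimed at existing fibers. That driver's specificity depends on satellite cells staying quiet, since their progeny apparently become open to deletion as they differentiate, most likely before joining a fiber. The remedy there is to end tamoxifen ahead of the operation and track the expression that new nuclei bring back. Published experience is uneven and the support indirect, so it needs checking in sorted cells from one's own colony.

Our driver is Pax7, though, and the question covers the whole satellite cell lineage. Deletion in activated progenitors is exactly what was intended, and continued dosing helps catch cells that escaped the injections. The schedule suits the question.

I will therefore proceed normally. I will measure recombination in the sorted-cell DNA, count myonuclei on the single fibers, and measure cross-sectional area blind to genotype. With the mouse as the unit, I will compare overload responses between genotypes and report any deficit as a requirement in the satellite cell lineage.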